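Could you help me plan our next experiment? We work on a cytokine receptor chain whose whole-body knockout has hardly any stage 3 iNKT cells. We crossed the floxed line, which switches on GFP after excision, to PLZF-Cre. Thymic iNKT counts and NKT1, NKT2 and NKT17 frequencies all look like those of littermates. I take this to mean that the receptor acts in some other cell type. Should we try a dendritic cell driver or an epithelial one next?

Results like yours can arise when iNKT cells mature faster than they lose the receptor. PLZF-Cre can cut late and miss cells, and protein made beforehand persists. Il2rb behaves this way, though your allele may differ, so check before breeding anything.

First, record the GFP-positive fraction at stages 0, 1, 2 and 3 in each thymus. An upward trend suggests continuing, tolerated excision. A downward one suggests that escapees are taking over.

Second, and most importantly, stain the receptor at each stage. Subtract background from the intensities of GFP-positive cells and same-stage controls, then divide the former by the latter. You should only have expected the knockout phenotype if most cells lack protein before the transition that requires it.

Third, test cytokine-induced signalling and a downstream target in GFP-positive cells, with young whole-body knockouts as the reference. A reduced target need not mean fewer cells.

If receptor remains, a role within iNKT cells is still open. Try CD4-Cre next, validating it likewise and remembering that it also affects regulatory T cells.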